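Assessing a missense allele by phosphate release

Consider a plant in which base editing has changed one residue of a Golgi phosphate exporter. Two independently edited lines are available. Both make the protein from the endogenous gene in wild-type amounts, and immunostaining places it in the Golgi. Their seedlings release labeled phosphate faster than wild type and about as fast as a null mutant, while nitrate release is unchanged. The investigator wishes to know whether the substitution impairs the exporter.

Before equating high release with lost function, consider how much transporter the cells contain. A Golgi exporter produced in great excess can mimic a null mutant, probably because a minor share arrives at the plasma membrane and passes solute outward. This concern arises with strong promoters and high gene copy numbers. In the present example, the endogenous gene supplies an ordinary amount of protein. The experiment is therefore already at the expression level where function should be judged, and the conventional comparison is sound.

For each batch of seedlings, divide the radioactivity in the medium by the total recovered from medium and tissue. Compare the edited lines with wild type and the null at matching times, using replicate batches to estimate uncertainty. Release near the wild-type value indicates retained function, whereas release near the null value indicates a severe defect.

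Both edited lines resemble the null, and their normal nitrate release argues against generally leaky cells. The investigator should conclude that the substitution impairs the exporter's function in the plant.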